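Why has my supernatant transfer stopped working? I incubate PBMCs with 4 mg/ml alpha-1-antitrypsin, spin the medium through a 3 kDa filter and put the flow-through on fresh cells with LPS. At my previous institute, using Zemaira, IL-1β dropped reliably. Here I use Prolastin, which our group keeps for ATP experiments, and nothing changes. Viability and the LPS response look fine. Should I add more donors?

Check the protein's free thiols first. This effect tracks uncapped Cys232, which Zemaira's reducing purification leaves abundant. Prolastin has little, so expect almost no suppression even with more donors. ATP experiments favor the opposite, oxidized form.

Buffer-exchange both products, assay thiols fluorimetrically and divide the blank-corrected molarity by protein molarity, about 77 µM at your dose. The supporting evidence is small and no threshold is established, so compare their filtrates on the same donors' cells. If Prolastin stays inactive, keep it as a comparator and size your experiment from a thiol-rich lot's pilot.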